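A preparative treatment seldom confines itself to the job we give it, and whatever is least protected suffers first.

Consider proteins made in cell extract for import into isolated mitochondria. Precipitating them and unfolding them in urea is meant to speed entry. For those with strong targeting signals it can do the reverse, probably because helpers picked up from the extract are removed.

Or consider shaving bacteria with protease to identify surface proteins. If an engineered protein makes the envelope leaky, the enzyme also attacks the interior. An anchored control can survive, possibly through poor accessibility, and conceal the damage. Each treatment takes more than was intended.

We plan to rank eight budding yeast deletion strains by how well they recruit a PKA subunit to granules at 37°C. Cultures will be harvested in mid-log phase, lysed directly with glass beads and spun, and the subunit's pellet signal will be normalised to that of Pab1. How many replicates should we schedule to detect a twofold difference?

Replication averages out scatter, but a loss built into the preparation recurs every time. Lysis is our urea step, the subunit is the detachable helper, and Pab1 is the reassuring anchored control. We could underestimate recruitment everywhere and mistake a mutant with sturdier granules for a better recruiter. The bacterial experiment needs a more vulnerable marker, whereas we also need to preserve our target.

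Mild-heat foci can lose a protein during native fractionation even as Pab1 pellets, probably because it is loosely held. Crosslinking can rescue it, but support is slight, so pilot first. Halve stressed and unstressed wild-type cultures. Keep one half native, and treat the other with 1% formaldehyde for an hour on ice, followed by 0.1 M glycine. Compare pellet-to-supernatant ratios with matching unstressed controls, dropping the Pab1 normalisation. If fixed enrichment tracks visible foci and Pyk1 stays soluble, use the variance among fixed cultures to set your replicate number.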